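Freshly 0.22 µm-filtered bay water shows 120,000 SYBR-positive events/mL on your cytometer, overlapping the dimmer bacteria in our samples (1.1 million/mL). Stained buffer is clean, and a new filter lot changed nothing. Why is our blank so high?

Your blank most likely contains real bacteria. Roughly a tenth of coastal cells can pass 0.22 µm, depending on the membrane, so your 11% is unsurprising. They are small and mostly low in nucleic acid, hence the dim signal. Large viruses may contribute too. Clean buffer and the unchanged result with new filters argue against dye or filter faults. To check:

1. Run the filtrate unstained. Events that persist indicate natural fluorescence or noise.
2. Refilter through 0.1 and 0.02 µm, then stain. Loss at 0.1 µm suggests tiny cells or large viruses, and loss only at 0.02 µm suggests smaller viruses or the very smallest cells.
3. If events survive 0.02 µm, suspect dye precipitating in seawater, and dilute samples tenfold in filtered TE.

Use 0.02 µm filtrate as your blank, and set a fixed bacterial gate above the virus cluster on green fluorescence against side scatter, keeping the dim bacteria inside it. Don't subtract the 120,000, since those cells belong in your sample counts.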